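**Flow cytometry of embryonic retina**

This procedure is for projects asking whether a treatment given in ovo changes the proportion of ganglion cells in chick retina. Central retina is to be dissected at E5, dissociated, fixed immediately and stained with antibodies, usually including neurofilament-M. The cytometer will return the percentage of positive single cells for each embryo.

1. Match embryos by Hamburger–Hamilton stage and dissect the same central area, because labeling spreads outward rapidly.
2. Name the neurofilament-M gate "mixed neuronal precursors and young neurons." At this age the protein occurs in precursors of all retinal neuron classes, so a larger fraction may only mean more neurogenesis. The same goes for RA4.
3. Try an Islet1-positive, Prox1-negative gate for ganglion cells, titrating both antibodies for flow. Prox1 is there to remove horizontal cells.
4. Include AP2α in a tube from every group, since this gate's accuracy is unproven. AP2α reveals many amacrine and some horizontal cells. If it overlaps with Islet1, add it to the full panel and gate those cells out.
5. If the treatment speeds development, or collection slips to E6, also gate out choline acetyltransferase-positive cells or cross-check with Brn3a. The earliest cholinergic amacrine cells carry Islet1 without Prox1 or AP2α, so they pass the previous steps.
6. Compare treatments using the final Islet1 gate, and record it as the estimated ganglion cell fraction.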